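Colonies grown from a ground-up lymph node seem to prove that bacteria entered its immune tissue. Yet the node comes with a capsule and vessels, where bacteria lodge despite rinsing. Only stained sections show their location. Whatever is recovered with a structure is easily credited to its interior.

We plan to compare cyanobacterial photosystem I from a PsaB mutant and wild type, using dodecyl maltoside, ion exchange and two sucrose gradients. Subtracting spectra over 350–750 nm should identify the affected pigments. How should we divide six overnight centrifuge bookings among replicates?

This plan also infers membership from joint recovery, so passengers will count as components.

| Lymph node | Photosystem |
|---|---|
| Dissected node | Collected band |
| Bacteria within | Integral carotenoid |
| Bacteria on the capsule | Loose carotenoid |
| Colony count | Absorbance |

Loose carotenoid can survive two gradients unequally. A wild-type surplus mimics mutant pigment loss at 350–520 nm, and replicates repeat any consistent imbalance.

A band can't be sectioned, so budget for removal, with three nights per paired preparation. Record spectra after the second gradient, dilute twofold with sucrose-free buffer, and run both samples on fresh 10–30% sucrose in 0.05% dodecyl maltoside. Remeasure, scale by 550–750 nm area and chlorophyll count, and overlay the two differences. Consider only persistent features for assignment to integral pigments, and book another night if a signal merely shrinks.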